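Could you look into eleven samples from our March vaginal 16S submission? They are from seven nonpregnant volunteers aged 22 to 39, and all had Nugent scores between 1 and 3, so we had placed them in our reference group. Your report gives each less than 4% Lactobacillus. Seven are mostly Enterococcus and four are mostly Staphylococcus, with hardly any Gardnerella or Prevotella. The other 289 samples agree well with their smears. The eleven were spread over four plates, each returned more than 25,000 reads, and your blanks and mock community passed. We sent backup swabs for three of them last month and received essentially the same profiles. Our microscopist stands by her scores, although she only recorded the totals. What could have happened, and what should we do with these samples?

Most likely both results are right. Communities dominated by Enterococcus or Staphylococcus (community state types IV-C2 and IV-C4) are uncommon, but 0–3 is their usual Nugent result in women like your volunteers. The score ignores cocci, and a few lactobacilli without BV morphotypes can score 2 or 3. The controls, plate spread and repeats make a sequencing error unlikely.

The possibilities, in order, are:

1. The cocci were present at collection. Whether the low scores reflect sparse lactobacilli or other Gram-positive cells counted as rods is uncertain. Check whether these volunteers had symptoms or recent antibiotics.
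2. The cocci grew before freezing, which could affect backups too. Compare transport medium and delays with the other samples, and freeze or stabilise future swabs immediately.
3. The swabs collected little vaginal material, so skin or perineal organisms dominated. Good read counts do not exclude this, and recollection is the fix.

Start by having the eleven slides reread blind, mixed with some concordant ones, recording each subscore, cocci and leukocytes. Abundant cocci support the first explanation. Abundant lactobacilli without cocci point to the swabs, and total 16S qPCR on the extracts should then separate overgrowth (high load) from poor sampling (low load). If it remains unclear, recollect for smear, culture and sequencing together.

Meanwhile, keep the samples, labelled by subtype, since a low score establishes neither Lactobacillus dominance nor vaginal health. If your reference group was defined by Nugent score, retain them and analyse with and without them. If it must be Lactobacillus dominated, apply that rule to all 300 and report these separately.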